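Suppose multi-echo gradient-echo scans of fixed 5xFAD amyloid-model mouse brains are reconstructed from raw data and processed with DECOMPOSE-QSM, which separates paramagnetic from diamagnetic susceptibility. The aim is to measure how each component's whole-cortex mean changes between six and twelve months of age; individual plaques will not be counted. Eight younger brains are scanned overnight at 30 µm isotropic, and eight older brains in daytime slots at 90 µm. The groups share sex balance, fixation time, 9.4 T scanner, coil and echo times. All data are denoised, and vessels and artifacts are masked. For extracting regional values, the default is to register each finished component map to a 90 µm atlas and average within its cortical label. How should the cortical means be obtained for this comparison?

The quantity required is the age difference in each component's cortical mean. Sex balance, fixation, scanner, coil and echo times are matched, but voxel size is completely confounded with age. The default is valid only if separating components at 30 µm and then averaging is equivalent to separating them at 90 µm.

For a linear measurement, that would be approximately true, and a whole-cortex mean would be insensitive to resolution. DECOMPOSE, however, fits a nonlinear model to each voxel's multi-echo signal, using magnitude decay and phase-derived susceptibility. One 90 µm voxel contains 27 of the smaller voxels. Plaques and iron deposits tens of micrometres across can be partly resolved at 30 µm, whereas at 90 µm their opposing susceptibilities partly cancel and their field gradients become intravoxel dephasing.

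The method is designed to separate mixed sources, but it does so under an idealized relation between susceptibility and decay, which does not guarantee the same answer at both scales. Both component means could therefore shift with voxel size alone, even if their sum barely changed. Not counting plaques does not remove this risk, and neither does denoising. Registering finished maps to a 90 µm atlas merely averages whatever bias the fit has already introduced.

Resolution must consequently be matched before the nonlinear steps, which the raw data allow. Noise also needs attention, since sign-constrained components can acquire a noise-dependent bias, and the overnight and daytime scans may still differ in signal-to-noise ratio at equal voxel size.

The means should thus be obtained by cropping each echo of the younger brains' complex k-space to the 90 µm acquisition's extent, with the same filtering, before denoising or phase processing. If cortical signal-to-noise then differs materially, complex noise should be added to the cleaner data to match. All sixteen brains then pass through identical denoising, masking, QSM and DECOMPOSE at 90 µm, and only afterwards are the maps registered and averaged within the cortical label.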